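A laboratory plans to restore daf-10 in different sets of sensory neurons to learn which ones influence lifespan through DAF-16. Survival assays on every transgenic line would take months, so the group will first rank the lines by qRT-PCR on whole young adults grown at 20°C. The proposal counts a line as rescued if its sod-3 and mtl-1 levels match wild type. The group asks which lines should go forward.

**Question 1. Will the proposed rule identify the right neurons?**

No. Unrescued daf-10 young adults already express both genes at roughly wild-type levels, so even useless transgenes would pass. Although the mutant's longevity largely needs daf-16, it shows only a small part of the daf-2 signature, mostly as lowered DAF-16-repressed genes. Rescue should be sought as the recovery of those transcripts.

**Question 2. How should the group build a usable readout?**

It should measure dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5, expecting about a quarter to a half of normal expression before rescue. It can add sodh-1 as a tentative induced marker and keep sod-3 and mtl-1 for a daf-2 positive control.

Using identical bacterial conditions, several reference genes and at least three biological replicates, it should calculate log2 fold changes as −ΔΔCt and average each direction separately. Support for these markers comes mainly from one allele at one age, so the unrescued parent must be checked first.

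If that strain is flat, the group should profile genome-wide and test raised and lowered genes separately against several DAF-16 lists, plus DAF-12 and pathogen-response lists. The test is hypergeometric, with chance overlap nK/N for n changed genes, K targets and N measured genes. New markers then need qRT-PCR validation.

**Question 3. Which lines advance, and what would link them to DAF-16?**

Lines whose repressed-gene mean returns toward zero advance first. To attribute the markers, the group should measure the daf-10 effect in wild-type, daf-16 null and daf-12 null backgrounds, comparing doubles with the matching single nulls. DAF-16 dependence requires a reduced effect without daf-16 and a significant interaction in a two-way ANOVA on ΔCt. A marker that also needs DAF-12 can stay.

Survival assays with and without each factor must follow, because expression does not establish function. DAF-12, for example, is needed for some of this repression but not for the longevity. Whole-worm RNA may also conceal induction in one tissue.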